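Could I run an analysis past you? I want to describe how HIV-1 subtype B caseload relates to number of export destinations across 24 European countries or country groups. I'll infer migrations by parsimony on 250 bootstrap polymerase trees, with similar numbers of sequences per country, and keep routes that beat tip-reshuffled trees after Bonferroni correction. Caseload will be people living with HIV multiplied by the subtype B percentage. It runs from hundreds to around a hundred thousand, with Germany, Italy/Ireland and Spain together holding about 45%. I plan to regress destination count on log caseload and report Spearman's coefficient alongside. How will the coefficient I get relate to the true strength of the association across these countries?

It should be a fair description of the association across these 24, probably somewhat on the weak side of the truth.

My first thought is whether Germany, Italy/Ireland and Spain could drive it, given their 45% share. But Spearman sees only ranks, so they count as 22, 23 and 24 however large their epidemics are. Suppose they also took the top three places for destinations, with no relationship among the other 21. That would give roughly 0.33, so a strong coefficient needs the rest to follow the trend. Those three also belong to the set you're describing, so their contribution is legitimate. In the regression, logging spreads caseload over two to three units and similarly limits their leverage.

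What about the measurements? Caseloads are approximate, though a twofold error moves ranks only modestly over that range. Bonferroni will drop some real routes, leaving small, noisy counts with ties. Such noise generally pulls a correlation towards zero. I'd go ahead as planned, using tie-corrected Spearman and showing the labelled scatterplot.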